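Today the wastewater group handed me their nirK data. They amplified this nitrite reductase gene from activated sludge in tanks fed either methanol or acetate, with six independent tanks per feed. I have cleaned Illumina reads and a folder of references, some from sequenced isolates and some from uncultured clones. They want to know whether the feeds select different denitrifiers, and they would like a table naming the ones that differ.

My first thought is to train on the isolates' taxonomy, but nirK is diverse and has moved between distant organisms. If a read's nearest references come from different phyla, their bootstrap votes will cancel out as support for any one name. I could end up delivering a table full of unclassified Bacteria.

Most of my effort therefore belongs in the references. I'll build a protein tree containing members of published nirK clades and place everything else on it. Where no published scheme applies, I'll name well-supported clades myself. Each copy gets judged by its own position, whatever its host is called, and shaky placements get marked unassigned. Clones inside a clade stay, with padded ranks, since they may be the best matches for sludge.

Then I'll rewrite each lineage as `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. With the prefix at the top, references that disagree on phylum can still agree on clade. With it at every lower rank, my genus summaries won't pool unrelated versions of the gene.

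For the reads, I'll start OptiClust at 97%. A greedy algorithm could fold distinct sequences into abundant OTUs, costing me resolution and perhaps the feed effect, and I can't count on a tighter threshold to repair that. The representatives go through classify.seqs at a provisional, generous bootstrap cutoff of 50.

I don't have firm evidence that this improves accuracy for nirK, so I'll test it. Running identical references with and without prefixes will show how much gets assigned at each rank. Held-out references will show how often assignments are wrong and where the cutoff belongs.

Finally, I'll run PERMANOVA on the whole table over about ten rarefactions to see whether the answer holds. I'll confirm the differentially abundant OTUs on the tree and list each by clade and deepest supported taxon.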